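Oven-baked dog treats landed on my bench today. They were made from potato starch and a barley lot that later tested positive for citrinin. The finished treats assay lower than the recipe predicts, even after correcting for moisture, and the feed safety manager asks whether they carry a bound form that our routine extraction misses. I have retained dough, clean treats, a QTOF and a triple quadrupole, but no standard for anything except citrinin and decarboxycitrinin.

First I need a reference, and it has to come from starch. If I used the customary methyl glucoside, the citrinin could disappear and leave me no conjugate to tune on.

Three vials will each receive 100 mg soluble starch, 100 µL water and 200 µL of 1 mg/mL citrinin in acetonitrile. Controls omit either starch or citrinin. I dry them overnight, heat them open for an hour at 140 °C, and digest with 2 mL water plus 100 µL heat-stable α-amylase (95 °C, 30 minutes, occasional shaking). For cleanup, I combine 200 µL cooled supernatant with 800 µL acetonitrile, centrifuge (15,000 g, 10 minutes) and add water to reach 40% acetonitrile.

On the QTOF, using reversed phase and positive electrospray, I want products that have shed CO₂ as well as water, since hardly any intact ester appears. The glucose product is m/z 369.1544, probably as several isomers, with homologues at 531.2072 and possibly 693.2600. Candidates must fall within 5 ppm, run ahead of citrinin, be more than double the starch blank and not arise from citrinin alone. I also want fragment 207.102. To check my identification, I can heat 20 µg citrinin dry with 200 µg glucose (160 °C, 10 minutes) and look for a 6.020 Da shift with ¹³C₆-glucose.

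Then come the treats, dough and clean treats. Each 1 g portion gets 4 mL acetate buffer (50 mM, pH 4.9) and 200 µL amylase under the same conditions, followed by 1 mg amyloglucosidase overnight at 55 °C and cleanup. Signals will be faint, so I will use triple-quadrupole transitions for 369 developed on my reference, measuring citrinin and decarboxycitrinin alongside.

My report must say that the structures are unconfirmed, their toxicity is unknown, and calibration against citrinin probably understates the amount.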